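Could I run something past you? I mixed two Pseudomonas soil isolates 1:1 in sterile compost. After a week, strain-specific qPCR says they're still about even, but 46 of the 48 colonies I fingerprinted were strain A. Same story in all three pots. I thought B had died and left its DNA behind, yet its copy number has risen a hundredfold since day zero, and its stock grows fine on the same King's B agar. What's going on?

My best bet is that B is alive but stuck to the compost or growing in clumps. DNA extraction counts those cells, whereas plating loses whatever settles and scores each clump as one colony. The hundredfold rise argues against leftover inoculum DNA, and 46 of 48 isn't sampling luck.

The quickest check is to make your usual suspension, then run both qPCRs on the settled solids and on the liquid you actually plate. Include pure A and several recovered A colonies. In order of likelihood:

- B is attached or clumped. Attachment leaves its signal mostly in the solids, while clumps should show under phase contrast. Shake 1 g in 9 ml of 0.1% sodium pyrophosphate with glass beads for 20 to 30 minutes, sonicate in a bath for about a minute, and plate before it settles.
- B recovers poorly after life in compost, which a healthy stock wouldn't reveal. Suspect this if the liquid has plenty of B and few clumps. Plate on R2A with 0.1% sodium pyruvate at 20 to 25°C for a week, and pick randomly, including tiny, late colonies.
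- A suppresses B during plating, since iron-poor King's B encourages siderophore competition. Plate a fresh 1:1 mix alongside each strain alone. If B drops out only in the mix, use higher dilutions or another medium.
- B grows on the plate, but perhaps as spreading or merged growth that you wouldn't pick. Wash all the growth off one plate and run both qPCRs on it. Plenty of B there points to biased picking, which more picks won't fix.
- The B assay is also counting A, through cross-reaction or transfer of a mobile target. A positive A stock suggests the former, and positives only among purified, recovered A colonies suggest the latter. Either calls for a different chromosomal target.

If none of these explains it, B may have grown and then died. Repeat with sampling on days 1, 3 and 7, ideally with differently marked strains so you can count each on selective agar. Plate at day zero too, because a shortage of B straight after mixing points to recovery. Meanwhile, don't take the colony ratio as evidence that A won.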